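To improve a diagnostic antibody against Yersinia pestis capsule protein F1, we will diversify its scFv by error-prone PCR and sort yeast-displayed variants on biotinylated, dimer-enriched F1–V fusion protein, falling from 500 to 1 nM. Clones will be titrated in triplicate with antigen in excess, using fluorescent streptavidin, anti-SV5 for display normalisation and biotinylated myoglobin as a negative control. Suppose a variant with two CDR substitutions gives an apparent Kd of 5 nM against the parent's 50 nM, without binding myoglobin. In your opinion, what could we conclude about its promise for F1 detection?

The affinity is measured between a yeast-displayed scFv and a dimer-enriched fusion protein, whereas a diagnostic would probably use an IgG against native, polymeric F1. The question is whether the tenfold gain could belong entirely to the selection format.

A dimeric antigen can bridge neighbouring scFvs on yeast, so 5 nM is properly called an apparent Kd. However, parent and variant meet the same antigen in the same format, making their ranking more dependable than either absolute value. Anti-SV5 accounts for differences in display signal, antigen excess prevents depletion from distorting the curves, and a tenfold shift is well beyond the usual scatter of triplicate titrations. The myoglobin result argues against binding to biotin or streptavidin, and against general stickiness.

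For the gain to be specific to the fusion, the substitutions would have to create contacts with V or the junction, or favour a surface that differs in assembled F1. That is possible, but the parent already recognises F1, and two CDR changes are much more likely to improve binding at the existing epitope. The CDRs also carry over intact into an IgG, so such improvements commonly survive reformatting. Bivalent binding to polymeric F1 may narrow the measured difference by helping both antibodies, but it gives no particular reason to expect the ranking to reverse.

I would conclude that this is a promising affinity-matured candidate for F1 detection, with roughly tenfold better apparent affinity and no sign of nonspecific binding in the control tested. Tighter binding should help with capturing scarce antigen and retaining it through washes, although the detection limit also depends on background and assay design and need not improve tenfold. The variant merits the usual next step of expression as an IgG and comparison with the parent in the intended F1 assay.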